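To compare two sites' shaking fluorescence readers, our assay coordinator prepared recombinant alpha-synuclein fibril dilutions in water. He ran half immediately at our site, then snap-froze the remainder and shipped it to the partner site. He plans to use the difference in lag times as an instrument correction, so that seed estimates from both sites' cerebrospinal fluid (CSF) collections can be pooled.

This design confuses the reader with freezing. Water-diluted fibrils can seed much sooner after one freeze-thaw, increasingly so with repeats and especially when dilute. CSF dilutions appear unaffected, so the correction could distort sample estimates.

Send both sites identical concentrated aliquots to dilute on the day in shared seed-negative CSF. Each should check fresh against frozen dilutions, as the evidence is narrow. Each should also spike several donors' CSF beside water, because CSF may speed one laboratory's assay and slow another's. Pooled quantities will still be approximate across donors.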